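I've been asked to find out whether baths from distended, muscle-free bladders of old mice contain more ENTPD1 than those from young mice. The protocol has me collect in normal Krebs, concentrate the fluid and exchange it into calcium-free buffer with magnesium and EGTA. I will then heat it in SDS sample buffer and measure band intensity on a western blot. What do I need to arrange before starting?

That exchange buffer makes me pause. When these soluble enzymes are working in it, ATP goes faster and ADP lingers, relative to buffer with both ions. Labs don't all agree about that, so for an activity experiment I would check it here, with one reaction for each nucleotide.

But I am going to denature the proteins and measure how much ENTPD1 is present. Band intensity doesn't depend on how quickly the enzyme was turning over substrate. The EGTA also arrives after collection, so it cannot change what the tissue releases. Nucleotide reactions would add nothing to this comparison.

What I need is an ordinary quantitative blot. I'll match distension, collection time and concentration factor, then load the same fraction of each bath. Young and old samples should share each gel. I need a validated antibody, a positive control and a dilution series to keep the bands within the linear range.

I'll keep the buffer as written and run the westerns.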